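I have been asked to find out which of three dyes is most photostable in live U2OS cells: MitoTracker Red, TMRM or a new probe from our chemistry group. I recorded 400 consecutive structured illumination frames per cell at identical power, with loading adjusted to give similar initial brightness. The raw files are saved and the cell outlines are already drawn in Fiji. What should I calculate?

Movies like these arise from several processes at once. Light bleaches dye, but it also harms mitochondria, which swell and can shed dye into the endoplasmic reticulum (ER). That dye still shines inside your outlines, so a leaking probe may brighten initially and appear to win.

Add a mitochondrial mask, regenerated for every frame by Otsu thresholding a lightly smoothed duplicate. Trust it only while it retains dim mitochondria and excludes ER. From averaged raw frames, take the mask mean M and cell-free mean B, then calculate [M(n) − B(n)]/[M(1) − B(1)]. Compare the dyes by when this reaches 0.8 and where it finishes. Overlay the corresponding whole-cell curve, which suggests leakage if it runs higher.

Give stray signal its own plot, (O − B)/(M − B), where O is mean cytoplasmic intensity outside a slightly dilated mask. An ER marker can confirm its location. Also report when reconstructed mitochondrial width at half maximum has grown by 25%.

This recipe is not formally validated, so vary the threshold and recheck the order. It ranks usable signal. For bleaching alone, your chemists should test immobilized dye.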